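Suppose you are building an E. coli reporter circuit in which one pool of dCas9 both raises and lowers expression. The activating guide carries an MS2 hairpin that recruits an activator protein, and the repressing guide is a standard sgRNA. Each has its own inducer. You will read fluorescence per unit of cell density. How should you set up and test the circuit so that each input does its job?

**Problem to expect.** Inducing a plain sgRNA strongly lowers activation by a scaffold RNA (scRNA), even when the sgRNA has no target. If both guides target one gene, activation is very weak even with the sgRNA uninduced.

**Cause.** This is unsettled, although competition for dCas9 is one possibility.

**Remedy.** Give both guides the same MS2 scaffold, which restores activation. Put the activation site upstream of the promoter and the repression site downstream, where an scRNA represses despite recruiting the activator. Don't rely on extra dCas9, which has no established benefit and is toxic at high levels.

**Test.** Results differ between labs, so measure your circuit with neither inducer, each alone and both. Repeat in a control lacking the repression site. The design fails if inducing the repressing guide lowers activation in the control, or if the full circuit activates far less than the control with that guide uninduced.

**Action.** Keep an existing mixed circuit only if it passes both tests. Build new ones with matched scaffolds, test them, and confirm that repression is strong enough.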